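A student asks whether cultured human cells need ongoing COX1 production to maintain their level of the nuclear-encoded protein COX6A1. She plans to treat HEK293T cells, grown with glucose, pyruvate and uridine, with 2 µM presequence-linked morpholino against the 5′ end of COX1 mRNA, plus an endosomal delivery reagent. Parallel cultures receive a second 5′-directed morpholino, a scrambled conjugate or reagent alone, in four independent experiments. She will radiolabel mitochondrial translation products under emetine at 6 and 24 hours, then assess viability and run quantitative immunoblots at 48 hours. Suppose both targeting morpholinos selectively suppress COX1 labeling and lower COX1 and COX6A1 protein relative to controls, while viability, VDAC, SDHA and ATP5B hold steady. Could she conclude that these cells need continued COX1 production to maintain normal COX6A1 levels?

We can first ask whether 48 hours is long enough for the proposed effect. HEK293T cells double roughly daily, so even perfectly stable complex IV would be diluted to between a quarter and a half of its starting level if new assembly stopped early. COX1 seeds that assembly, while COX6A1 joins late and is liable to degradation without a complex to enter. A measurable fall by two days fits those rates.

Delivery is the next concern, because the morpholino must escape endosomes and cross both mitochondrial membranes, and only a small share of the 2 µM dose may arrive. However, we do not have to assume that enough gets there. Selective loss of COX1 labeling at 6 and 24 hours measures the intended effect directly. Two targeting sequences agreeing, against scrambled and reagent controls, make an accidental target unlikely.

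Could the presequence saturate the import machinery and keep COX6A1 out? The scrambled conjugate imposes the same load, and SDHA and ATP5B also need importing. Growth would dilute them too if import failed broadly, yet they hold steady. Together with stable VDAC, that also argues against a general loss of mitochondria. An energy crisis is similarly unlikely, since glucose supplies glycolytic ATP, pyruvate supports NAD regeneration, uridine covers pyrimidine needs, and viability is preserved.

Emetine would itself stop COX6A1 synthesis, but it belongs to the brief labeling assays and is applied to controls too, so it cannot explain a selective difference at 48 hours. We cannot tell whether COX6A1 falls through faster degradation or reduced production, but her claim of dependence does not require either mechanism.

Given those results, I am fairly confident that she can conclude these cells need continued COX1 production to maintain normal COX6A1 levels under these culture conditions. The risk that delivery stress or an unrelated target explains the whole pattern is low, and she should go ahead as planned.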